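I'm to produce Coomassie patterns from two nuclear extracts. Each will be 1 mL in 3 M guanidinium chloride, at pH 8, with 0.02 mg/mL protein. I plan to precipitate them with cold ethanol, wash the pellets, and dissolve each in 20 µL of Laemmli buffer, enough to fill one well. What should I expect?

I'm removing an interfering solute before a separation, and such steps are sometimes dispensable. Extracts matched at about 3 M guanidinium can run directly, with a flush and fresh buffer after the dye enters, probably because enough protein gets ahead of the precipitate.

That requires enough protein in one well's volume. Mine would supply about 0.3 µg, spread over hundreds of bands, which is too little for Coomassie. Precipitation can gather up to 20 µg per lane, so it is the right route here. With the guanidinium washed away, I expect clear wells and ordinary bands, their strength depending on recovery. I'll precipitate as planned and run the gel without stopping.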